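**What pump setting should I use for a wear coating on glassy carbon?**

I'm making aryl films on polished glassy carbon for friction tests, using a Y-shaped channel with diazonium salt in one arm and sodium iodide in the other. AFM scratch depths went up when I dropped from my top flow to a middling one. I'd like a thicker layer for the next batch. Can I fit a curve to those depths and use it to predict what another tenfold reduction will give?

**Best answer:** That curve could predict a gain where you actually lose film, overshooting by a factor of two or three. The likely culprit is iodine, a byproduct that gathers in slow streams and intercepts your aryl radicals. You want the intermediate flow that leaves the most radicals available at the carbon. Try half and double your middling setting, keeping exposure time and scratch location unchanged, and continue until the best setting has a worse one on each side. Then leave the pumps there and coat for longer. The limited evidence is from graphite, so do check this on glassy carbon.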